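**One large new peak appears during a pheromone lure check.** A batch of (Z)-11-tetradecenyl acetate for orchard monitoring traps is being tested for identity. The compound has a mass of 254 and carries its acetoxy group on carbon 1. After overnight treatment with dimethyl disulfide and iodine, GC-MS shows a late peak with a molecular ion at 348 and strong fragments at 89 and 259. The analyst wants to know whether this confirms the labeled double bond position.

Read this as an ordinary adduct. Trouble arises when the oxygen-bearing carbon adjoins the alkene. Such acetates give mainly two mono(methylthio) alkenes with minor tris products, while the corresponding alcohols give normal adducts that acid hydrolysis converts mostly to thioethers. Here the acetate is ten carbons away, so the double bond is isolated.

Confirm the gain of 94, then assign the cleavage between the sulfur-bearing carbons. The fragments sum to 348, and 89 represents the last three carbons with one methylthio group. Report the double bond between carbons 11 and 12.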